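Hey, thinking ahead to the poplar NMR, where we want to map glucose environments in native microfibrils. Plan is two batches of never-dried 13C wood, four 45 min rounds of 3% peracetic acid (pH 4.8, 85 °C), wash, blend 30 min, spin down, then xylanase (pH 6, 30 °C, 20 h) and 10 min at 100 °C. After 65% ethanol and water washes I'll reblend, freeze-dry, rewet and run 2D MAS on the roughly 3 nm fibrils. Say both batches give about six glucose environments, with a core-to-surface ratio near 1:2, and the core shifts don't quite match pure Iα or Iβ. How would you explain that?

Let's follow a chain inside a fibril. For three hours it sits in hot, mildly acidic oxidant while lignin breaks up around it. Exposed groups may oxidize occasionally, but its neighbours hold it in place. Blending separates and shortens fibrils, xylanase trims the xylan, and ten minutes of boiling follows. Could the chain repack? We would need something like strong alkali or annealing well above 200 °C. Nothing here comes close, and scattered damage would hardly create major, resolved glucose environments.

Ethanol and freeze-drying then remove its water, and neighbouring fibrils may stick together. This is the more credible disturbance, since rewetting may not reopen every contact. But it mainly affects surfaces and linewidths, while shifting the core throughout would require wholesale rearrangement. We can confirm preservation by overlaying a spectrum of the starting never-dried wood.

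Now we draw the cross-section. A roughly 3 nm fibril can hold about 18 chains, with six inside and twelve outside, giving 1:2. Surface residues differ in the face they expose, their hydrogen bonding and their hydroxymethyl conformation, while core residues have inequivalent neighbours. About six environments is therefore reasonable. Even the core is only a layer or two from the surface, whereas the Iα and Iβ references come from much larger crystals.

We would explain the result as the native structure of a very thin cellulose I fibril, whose core need not match either bulk allomorph. The ratio supports about 18 chains without proving a unique shape, provided we assign core and surface by water proximity as well as C4 shift.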